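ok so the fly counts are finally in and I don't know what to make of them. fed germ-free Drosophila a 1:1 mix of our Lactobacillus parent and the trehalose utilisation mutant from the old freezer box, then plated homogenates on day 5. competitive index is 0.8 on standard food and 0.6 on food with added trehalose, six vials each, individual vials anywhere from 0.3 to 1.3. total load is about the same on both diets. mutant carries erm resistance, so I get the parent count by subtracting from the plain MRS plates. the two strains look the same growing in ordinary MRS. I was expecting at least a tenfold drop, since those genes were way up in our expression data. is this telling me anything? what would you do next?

Yes, a tenfold defect is very unlikely for this mutant. A mild one is possible, but with that scatter, 0.6 isn't convincingly different from 0.8. Strongly induced genes are often dispensable when other sugars are available.

- First, verify by PCR which gene the old mutant lacks, and grow both strains for three days with trehalose as the only added sugar, alongside no-sugar controls. Ordinary MRS contains glucose, so it hides the defect. Growth on trehalose would suggest the wrong strain or another route. If it grows and lacks only the transporter, another may be substituting. Then delete the trehalose-specific enzyme instead, checking that trehalose doesn't inhibit the new mutant, which would exaggerate its disadvantage.
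- Drop the subtraction, which amplifies noise. Patch 100 to 200 colonies per vial from plain MRS onto erythromycin, and analyse log indices.
- If the mutant checks out, repeat with a short feed and daily transfers to sterile food, plating the food too. Your counts may mostly reflect growth in the vial.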